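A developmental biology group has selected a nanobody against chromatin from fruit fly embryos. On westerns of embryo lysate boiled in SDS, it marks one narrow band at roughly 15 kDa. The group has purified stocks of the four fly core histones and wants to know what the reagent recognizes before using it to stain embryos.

The telling detail is 15 kDa, where histones that fold together also run close together. The right test follows from how a band forms.

1. SDS separates subunits, and electrophoresis sorts them roughly by size, so H2A and H2B can overlap.
2. Transfer and washing remove SDS, which probably lets overlapping partners reassociate.
3. Signal there could therefore come from H2A, H2B or their dimer. One band cannot establish one polypeptide.
4. A lane containing one histone cannot form that dimer, so a dimer-specific nanobody would leave it blank.

It follows that the gel needs each histone alone, H2A with H2B, H3 with H4, and all four. Use equimolar mixtures, holding each histone constant at about 0.5–1 µg. Retain the original running and transfer conditions to preserve overlap.

A positive pair with negative components implies partner dependence. This reasoning has support from only one nanobody, so test its predictions. Overlaying a blotted histone with its soluble partner should restore binding, whereas buffer should not, and ELISA should detect the assembled complex but neither subunit.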